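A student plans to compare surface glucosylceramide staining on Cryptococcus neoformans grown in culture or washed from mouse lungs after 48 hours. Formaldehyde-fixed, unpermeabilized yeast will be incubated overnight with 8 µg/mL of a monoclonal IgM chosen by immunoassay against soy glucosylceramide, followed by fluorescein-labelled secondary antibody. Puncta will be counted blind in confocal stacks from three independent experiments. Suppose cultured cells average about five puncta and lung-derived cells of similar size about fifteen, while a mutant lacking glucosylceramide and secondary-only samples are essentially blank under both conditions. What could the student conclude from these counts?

The student could conclude that yeast recovered from the lung display more antibody-accessible glucosylceramide at their surface than cultured yeast, with about three times as many puncta per cell.

Because the antibody was selected against soy glucosylceramide, it is reasonable to ask whether it recognizes a ceramide or fatty acid portion shared with other fungal lipids. The mutant answers this. It still makes other sphingolipids and fatty acids, so an antibody staining those would label it too. It is blank under both conditions, which ties the signal to fungal glucosylceramide and also argues against host lipids picked up in the lung.

The blank secondary-only samples show that mouse antibody coating the recovered yeast is not producing the puncta. Similar cell sizes mean that the increase is not simply due to more surface area, and blind counting across three experiments makes observer bias unlikely.

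The counts therefore support increased surface display after 48 hours in the lung, with the threefold figure referring to stained sites rather than total cellular lipid.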